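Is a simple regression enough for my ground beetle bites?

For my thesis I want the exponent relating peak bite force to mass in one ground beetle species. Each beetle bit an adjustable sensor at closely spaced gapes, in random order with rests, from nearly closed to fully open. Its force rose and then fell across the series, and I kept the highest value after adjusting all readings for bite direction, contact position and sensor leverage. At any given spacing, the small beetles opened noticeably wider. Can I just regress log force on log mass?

Yes, that regression answers your question.

Wider opening in small animals becomes a concern when each animal is tested at only one or a few spacings. Each reading is then an unknown fraction of that animal's peak. Because the best angle can itself vary with size, you would have to estimate it by size class before correcting anything, or risk moving the slope in the wrong direction.

You, however, took every beetle through its whole range and saw force climb and decline. The value you kept is already that individual's peak, at whatever angle it occurred. There is no shortfall left for a muscle model to correct, and you have dealt with the measurement geometry too.

Use one row per beetle and fit log(peak force) = a + b × log(mass). Inspect the residuals for curvature and influential points, then report b with its confidence interval. If you want to test geometric similarity, compare that interval with two-thirds. Describe the gape series in your methods so readers can see how the peaks were obtained.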